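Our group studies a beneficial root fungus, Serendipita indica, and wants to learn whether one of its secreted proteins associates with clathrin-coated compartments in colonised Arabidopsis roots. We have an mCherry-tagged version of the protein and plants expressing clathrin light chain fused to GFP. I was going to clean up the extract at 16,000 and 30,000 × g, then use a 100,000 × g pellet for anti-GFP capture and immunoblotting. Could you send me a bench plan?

The most important change is to treat your 30,000 × g pellet as a sample. In Nicotiana benthamiana leaves, the Phytophthora infestans effectors Pi04314 and Avrblb1 are recovered with clathrin primarily from that pellet, and poorly from the later one. There is no guarantee that a fungal protein in roots divides the same way, so make your first preparation a direct comparison.

1. Weigh the colonised roots, grind them in cold buffer without detergent, and filter. Alongside them, process bait-expressing roots containing an mCherry-tagged protein that remains extracellular.

2. Centrifuge for 10 min at 1,000 × g. Transfer the supernatant and centrifuge it for 40 min at 16,000 × g.

3. Centrifuge the resulting supernatant for 1 h at 30,000 × g, and hold the pellet on ice.

4. Centrifuge the remaining liquid for 1 h at 100,000 × g, and keep that pellet as well.

5. Gently resuspend the pellets in separate tubes of detergent-free buffer, reserving a little of each as input.

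6. Pre-clear each with 20 μL of control beads for 1 h. Move the unbound material onto 20 μL of anti-GFP beads and mix overnight at 4 °C.

7. Wash without detergent, elute, and load eluates representing equal root weights on a single gel.

8. Probe for mCherry, GFP and an endoplasmic reticulum marker, adding Golgi and plastid markers as further checks on purity.

Do not choose between the pellets from the input lanes. Crude material can show clear bait and cargo bands yet yield little cargo on the beads, and it carries unrelated membranes too. A convincing eluate contains clathrin and your fungal protein without the organelle markers, while the control eluate lacks mCherry.

For the remaining root harvests, use whichever pellet gives more fungal protein in a clean eluate, and continue with both if their yields are comparable.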